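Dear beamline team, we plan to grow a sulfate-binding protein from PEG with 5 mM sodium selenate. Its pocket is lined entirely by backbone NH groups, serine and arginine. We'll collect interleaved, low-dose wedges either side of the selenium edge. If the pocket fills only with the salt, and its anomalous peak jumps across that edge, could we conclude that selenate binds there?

Radiation damage shouldn't fake the jump, because interleaving gives both energies nearly the same dose history.

You would be naming an occupant after testing only for what you added. That can mislead when a trace contaminant binds the same ligands more strongly. It is probably why a site that fills on adding manganese can hold mostly zinc, and such sites need measuring at both edges.

Zinc, however, needs groups that will coordinate a cation, such as histidine, cysteine or carboxylates. Your pocket has none of these, and its positive charge and hydrogen-bond donors suit an anion. So yes, that result would show bound selenate. Book the two energies as planned, and model selenium on the peak.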